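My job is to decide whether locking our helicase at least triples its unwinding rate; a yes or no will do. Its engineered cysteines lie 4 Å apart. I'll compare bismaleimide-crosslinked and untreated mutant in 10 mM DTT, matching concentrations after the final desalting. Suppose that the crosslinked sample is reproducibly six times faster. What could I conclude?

Unequal protein recovery is the obvious objection, but matching concentrations after desalting disposes of it.

More interesting is that my control might acquire the treatment unprompted, which always eats into the contrast. Cysteines so close can form a disulfide that traps the active state, apparently even in 10 mM DTT. Some of my untreated enzyme may well be locked, and measuring the full activation would require a reductant titration beside the crosslinked sample.

But which way would that push me? Any molecules locked active make the control faster. Opening them could only lower my denominator and lift the ratio above six, which already clears three. The answer would be yes either way. I'll run the comparison in the usual buffer and, given that result, report activation of at least sixfold.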